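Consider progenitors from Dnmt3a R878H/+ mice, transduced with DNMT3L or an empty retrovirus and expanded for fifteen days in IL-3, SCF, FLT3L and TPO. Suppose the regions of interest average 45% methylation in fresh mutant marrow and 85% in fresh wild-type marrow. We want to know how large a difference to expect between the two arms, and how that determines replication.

Call the fresh means M and W. Both arms retain some DNMT3A activity, probably sustained by culture, so both recover a fraction f of the deficit unaided. The control therefore reaches C = M + f(W − M).

Complete rescue then adds only W − C = (1 − f)(W − M). Because sample size varies inversely with the squared effect, it grows by 1/(1 − f)².

Guessing f = 0.5 puts the control at 65%, leaving 20 of the apparent 40 points and quadrupling replication. Evidence on f is sparse, so estimate it with a fifteen-day empty-vector pilot.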